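What does a healthy tagged strain prove? In fission yeast, fluorescent tags on spindle motors can leave growth and spore counts nearly normal, yet distort the spindle in the first meiotic division, which possibly has less motor activity to spare. An attachment can thus carry a cost that appears only under conditions nobody checked.

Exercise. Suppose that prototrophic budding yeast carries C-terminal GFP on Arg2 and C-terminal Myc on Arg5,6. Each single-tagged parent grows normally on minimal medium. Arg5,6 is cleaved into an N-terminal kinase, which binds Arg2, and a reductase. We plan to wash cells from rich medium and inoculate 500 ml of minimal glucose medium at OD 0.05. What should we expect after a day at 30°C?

Solution. Two attachments, checked only separately, now share one enzyme assembly. Each may weaken it slightly, until together they exceed its tolerance. The healthy parents are as misleading as the normal spore counts, and the demanding condition here is making arginine with both tags present. Predicting a dense culture would overestimate the pathway.

Expect little growth, perhaps one or two doublings on reserves. The outcome may vary with the tags chosen, but C-terminal tags on these two proteins can together cause arginine auxotrophy, probably by disturbing the larger assembly, even though cleavage should leave the kinase untagged. Known binding partners cannot clear a pair, and which pair fails can change with genotype. First spot washed untagged, single-tagged and double-tagged cells of your background on minimal plates with and without 1 mM arginine. If only the double needs arginine, use the singles separately, or move a tag and retest.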